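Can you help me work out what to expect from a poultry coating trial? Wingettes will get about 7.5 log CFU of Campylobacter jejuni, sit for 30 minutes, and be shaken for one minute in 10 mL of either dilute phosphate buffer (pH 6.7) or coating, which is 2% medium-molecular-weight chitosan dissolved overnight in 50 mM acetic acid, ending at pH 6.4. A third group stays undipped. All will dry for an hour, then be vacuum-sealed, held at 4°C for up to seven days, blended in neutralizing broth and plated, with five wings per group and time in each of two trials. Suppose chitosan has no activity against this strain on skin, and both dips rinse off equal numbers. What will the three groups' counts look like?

Let's follow what the coating brings besides chitosan. Acetic acid can kill Campylobacter, mainly through its undissociated form. With a pKa of 4.76 and a final pH of 6.4, only about 2% remains undissociated, roughly 1 mM. Chitosan's amines have taken up most of the protons, and the skin buffers the film further. We would need a considerably lower pH for appreciable killing, so the solvent should contribute little.

Next we have the hour of drying, which Campylobacter tolerates poorly. A viscous film might shelter cells, or trap them so that fewer colonies appear. However, skin stays moist in its folds and follicles, vacuum sealing stops further drying, and blending in broth disperses and dilutes the film. Either effect would need to change recovery severalfold to stand out from wing-to-wing scatter, which seems unlikely.

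We should therefore expect the coating and buffer groups to have about the same counts at every sampling time, with both below the undipped group by the amount rinsed off, as a rough estimate a few tenths of a log to one log. Campylobacter cannot grow at 4°C, so all three should hold steady or decline slowly, roughly in parallel, over the week.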